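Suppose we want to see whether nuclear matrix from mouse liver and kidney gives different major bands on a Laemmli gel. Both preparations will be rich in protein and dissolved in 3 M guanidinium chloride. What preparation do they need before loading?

Bands require only that enough protein enters the gel. Guanidinium precipitates dodecyl sulfate, yet abundant fly nuclear matrix extracts still give usable lanes, so cleanup may be dispensable for mouse too. Boil salt-matched samples in Laemmli buffer and run at 80 V until aggregate forms and dye enters the stack. Switch off, flush the wells, change the buffer and continue.

Losses are uncertain, so first run a similar guanidinium-free mixture untreated, at half load, in 3 M guanidinium, and ethanol-precipitated from it. Judge Coomassie bands that weaken at half load. Load directly if that lane matches the full untreated one; otherwise choose the closer treatment.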